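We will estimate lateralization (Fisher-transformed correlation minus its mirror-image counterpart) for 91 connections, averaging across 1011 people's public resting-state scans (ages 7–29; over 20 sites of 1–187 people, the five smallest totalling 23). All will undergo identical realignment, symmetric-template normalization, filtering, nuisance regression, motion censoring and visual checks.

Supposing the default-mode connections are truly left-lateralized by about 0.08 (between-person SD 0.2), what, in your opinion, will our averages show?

Let's put the signal next to its uncertainty. With a between-person SD of 0.2 and 1011 people, our standard error is about 0.0063. A true difference of 0.08 sits nearly 13 standard errors from zero, while correcting for 91 connections requires only about 3.5.

Could the tiny sites, each with its own scanner and protocol, pull us off? We're averaging over people, so the five smallest carry 23/1011 of the weight, or 2.3%. Even if all five shared a bias of 0.2 in the same direction, our mean would move by less than 0.005. To erase the effect they would need a bias of about 3.5 Fisher z units, which is implausible.

What about site differences more broadly? Each connection is compared with its mirror image in the same scan, so offsets common to both hemispheres largely cancel. Noisier scans may shrink the difference somewhat, but won't reverse it. A scanner with a real left-right asymmetry would survive subtraction, yet even a bias of 0.05 at our largest site would shift the pooled mean by only about 0.009. Leaving out each site in turn would show any such influence.

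So we should see clear left-lateralization of the default-mode connections, with averages near 0.08 and 95% intervals of roughly plus or minus 0.012, comfortably surviving correction. We can keep the small sites. This describes the population average, and roughly a third of individuals will still measure rightward on any given connection.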